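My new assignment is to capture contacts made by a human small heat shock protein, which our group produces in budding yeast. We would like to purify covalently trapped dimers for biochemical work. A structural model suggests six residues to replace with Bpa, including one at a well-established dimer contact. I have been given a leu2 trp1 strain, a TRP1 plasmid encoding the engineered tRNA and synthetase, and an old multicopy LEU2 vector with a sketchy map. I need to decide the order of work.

That sketchy map is where I should begin. LEU2 marker fragments can bring along the neighboring tRNA3-Leu gene, which may go unannotated. In pESC-LEU, this gene is reported to lower Bpa incorporation greatly. If my vector has it too, simply inserting my gene could leave me with very little trapped dimer. The extra tRNA might misread amber codons or hinder the engineered tRNA, but the mechanism is unsettled.

First, I will sequence upstream of LEU2. In pESC-LEU the tRNA gene starts 463 nucleotides before the start codon, which tells me where to look. If it is absent, I can leave the marker alone.

If it is present, I will inactivate it before making any mutants. The pESC-LEU repair is to cut within the gene using HpaI and SfoI, purify the backbone and ligate its blunt ends. That will suit my vector only if neither enzyme cuts elsewhere. Otherwise I will remove the gene by inverse PCR, preserving the LEU2 promoter. Either way, I must sequence the junction and confirm growth without leucine.

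Next comes the insert. A yeast gene would keep its own promoter, but this human cDNA needs a yeast one. I will add a C-terminal triple FLAG tag and a non-amber stop, then make six single amber mutants and retain the parent as a control.

I will pilot two, comparing full-length protein with and without 0.5 mM Bpa. A strong band without Bpa would mean background readthrough. The established contact gets 365 nm light, about 54 kJ per square meter over 15 minutes on ice, and its dimer band must require both Bpa and light. Until that works, negative sites tell me nothing. Even afterward, Bpa reaches only about 3 angstroms.

The evidence for interference is qualitative and covers one vector, so I will also compare the same mutant on my original and repaired backbones.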